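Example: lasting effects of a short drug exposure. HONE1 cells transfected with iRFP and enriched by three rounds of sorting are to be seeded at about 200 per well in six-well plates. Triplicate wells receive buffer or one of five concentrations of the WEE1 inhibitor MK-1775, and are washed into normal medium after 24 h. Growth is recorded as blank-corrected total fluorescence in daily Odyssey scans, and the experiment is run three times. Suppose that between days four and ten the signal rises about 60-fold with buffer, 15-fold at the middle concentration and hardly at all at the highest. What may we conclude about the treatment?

We may conclude that a 24-hour exposure to MK-1775 causes a concentration-dependent suppression of population growth that lasts well beyond washout. At the highest concentration, there is almost no detectable regrowth by day ten.

Because the cells make their own iRFP, total fluorescence approximately tracks the amount of cell material in a well. A 60-fold rise over six days is about 5.9 doublings, or one every 24 hours. A 15-fold rise is about 3.9 doublings, or one every 37 hours. The middle concentration therefore reduces the net growth rate by roughly a third over this interval.

Could the drug simply have changed how brightly each cell fluoresces? Each well is compared with its own earlier signal, so a stable difference in brightness cancels. Brightness would have to fall a further fourfold between days four and ten to explain the middle result, which is implausible for cells otherwise growing normally. Uneven seeding largely cancels in the same way, and the controls' steady daily doubling gives no reason to suspect crowding.

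The measurement describes the whole population. Slower division, continuing death, and a mixture of permanently arrested cells with normally growing survivors could each reduce the fold increase. Whichever contributes most, one day of treatment is enough to impair the culture's expansion for days afterwards, and at the top concentration to nearly abolish it for the period observed.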